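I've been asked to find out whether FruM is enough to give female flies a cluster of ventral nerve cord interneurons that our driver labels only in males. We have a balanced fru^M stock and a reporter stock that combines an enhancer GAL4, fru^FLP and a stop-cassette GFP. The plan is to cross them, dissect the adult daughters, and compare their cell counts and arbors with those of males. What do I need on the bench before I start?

First I need to decide what sits opposite fru^M. In the adult brain's male-specific Tk-GAL4 neurons, females with fru^M over the fru^4-40 deficiency have the full male set, while fru^M/+ females have an incomplete one. Nobody knows why, and both have one FruM-producing copy. Whether my nerve cord cells behave this way is open, so I need both genotypes before I read a low count as insufficiency.

The proposed cross gives me neither. Its labeled fru^M daughters would be fru^M/fru^FLP. That knock-in behaves as a hypomorph, although the evidence comes only from Tk-GAL4 cell counts in males. I can't call it wild type or null.

So my order of work is this:

1. I'll use a recombinase outside fru. Otd-nls:FLPo works for the brain cells, but I need one that labels my nerve cord cluster, which I'll confirm in males.
2. I'll build fru^4-40 into the reporter stock, recombining it with any third-chromosome transgenes.
3. I'll collect fru^M/fru^4-40 and fru^M/+ females separately, with females lacking fru^M as the baseline.
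4. I'll add +/+, +/fru^4-40 and fru^M/fru^4-40 males to reveal effects of the alleles themselves. Every group gets the same labeling tools.
5. I'll identify cells by position and projections and count each side. Then I'll register tracings to a standard nerve cord and compare projection volumes.

Even a perfect anatomical match won't let me claim male behavior, and all these females will still make female doublesex.

The counts will settle which flies I keep using. If both fru^M female groups match males, fru^M/+ is adequate for cell number. If both fall short, I'll call neither fully transformed and examine labeling and dependence on doublesex. If only fru^M/+ falls short, I'll test sufficiency over the deficiency.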